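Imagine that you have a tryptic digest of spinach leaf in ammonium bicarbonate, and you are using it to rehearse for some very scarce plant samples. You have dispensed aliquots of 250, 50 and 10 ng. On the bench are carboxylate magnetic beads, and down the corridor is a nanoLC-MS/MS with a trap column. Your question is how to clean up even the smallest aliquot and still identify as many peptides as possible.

With beads alone, some peptides go missing, probably stuck to surfaces. So you want a carrier, and you think of SDS. Your largest aliquot would encourage you, because at 250 ng even 5% washes out. But tolerance drops with the amount of peptide. Use just 1% at 10 ng, and you should expect broad peaks and three quarters of your identifications gone.

What you should add is something you were taught to avoid: polyethylene glycol. It can recover more than the clean-up costs, particularly late in the gradient.

Blend PEG 200, 400, 600, 3000, 4000 and 8000 equally, at 2% overall in water. Pipette 0.75 microlitres into 14.25 of digest, and you have 0.1%. Only then do you add six microlitres of beads, at 50 micrograms per microlitre, and 399 of acetonitrile. Bind, wash twice in acetonitrile and elute twice in 2% acetonitrile.

Would 0.01% do as well? That is unsettled. Run both doses, no additive and untouched digest in triplicate, and keep the smallest dose that delivers the whole benefit. Going up to 1% can set you back.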